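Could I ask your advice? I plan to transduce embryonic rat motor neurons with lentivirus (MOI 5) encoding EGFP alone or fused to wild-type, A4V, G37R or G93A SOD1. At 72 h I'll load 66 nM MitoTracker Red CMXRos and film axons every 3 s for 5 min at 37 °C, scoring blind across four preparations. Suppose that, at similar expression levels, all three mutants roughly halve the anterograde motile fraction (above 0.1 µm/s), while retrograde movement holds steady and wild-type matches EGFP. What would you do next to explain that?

CMXRos accumulates according to membrane potential, so I first ask whether dimmer mitochondria in the mutants could be escaping your count. To mimic this result, though, you would have to lose the outbound ones selectively, and depolarised mitochondria are, if anything, more likely to be stationary or returning. Dye loading and illumination are also shared with the controls. With three mutants agreeing at matched expression and wild type behaving like EGFP, I'd take this as a real anterograde defect.

Outward movement depends on kinesin-1, coupled to mitochondria through TRAK and Miro1, so is the trouble in the motor or its attachment? I'd film another kinesin-1 cargo, such as APP vesicles, and blot for Miro1 in the same cultures, normalising to a mitochondrial matrix protein. If both cargoes are impaired, I'd pursue motor regulation, starting with p38 activation and whether inhibiting it restores movement.

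If only mitochondria are affected, Miro1 becomes my leading candidate. Damaged mitochondria activate PINK1 and Parkin, which trigger its degradation, while raised calcium can halt transport by binding its EF hands. Low Miro1 would send me to test rescue by Miro1 expression and PINK1 knockdown. Normal Miro1 would send me to measure axonal calcium and try a calcium-insensitive Miro1 mutant. I'd start with the blot and the second cargo, since together they tell you which rescue is worth doing.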